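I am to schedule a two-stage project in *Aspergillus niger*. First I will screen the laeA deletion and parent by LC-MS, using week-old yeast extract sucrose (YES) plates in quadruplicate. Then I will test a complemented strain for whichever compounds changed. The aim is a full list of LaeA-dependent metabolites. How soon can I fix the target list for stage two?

Whatever passes unchanged through one nutrient-rich screen will never be examined again. That bothers me, since a component can seem unnecessary simply because conditions ask little of it. I remember that colon cell layers do well on a standard Matrigel-coated membrane in air, but need a collagen-backed support once they face bacteria without oxygen. Judged in air, the better support would have been discarded.

My YES screen would discard targets in the same way, and stage two could never recover them. The mutant still makes asperrubrol, atromentin and JBIR86 on YES, although it needs LaeA for them on Czapek yeast autolysate (CYA) agar. Why is unknown.

So I will move both stages to CYA, which costs little coverage and no extra incubation. I will book seven days at 25 °C in darkness, followed by extraction and LC-MS. Only after comparing those profiles, for gains as well as losses, will I fix the list and book another week on CYA with the complemented strain.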